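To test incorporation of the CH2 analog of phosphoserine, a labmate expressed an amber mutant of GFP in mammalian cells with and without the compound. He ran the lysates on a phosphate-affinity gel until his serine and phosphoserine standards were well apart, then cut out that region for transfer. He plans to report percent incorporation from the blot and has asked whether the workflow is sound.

He may have discarded the band he wants. Despite its higher second pKa, the analog can put GFP well above both standards on Phos-tag gels, and such a long run can also make it diffuse. He should rerun for less time, trying 100–120 minutes at 25 mA on an 8% gel, and accept one shared serine and phosphoserine band. He should transfer the whole resolving gel and report upper / (upper + lower), counting the high band seen only with analog. Few data support a general spacing, so he needs an analog standard too.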